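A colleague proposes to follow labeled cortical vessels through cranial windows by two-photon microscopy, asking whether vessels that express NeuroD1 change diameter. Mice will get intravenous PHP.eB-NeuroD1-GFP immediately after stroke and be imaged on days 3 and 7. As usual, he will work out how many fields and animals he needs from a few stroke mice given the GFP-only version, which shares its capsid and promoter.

I would not approve animal numbers on that basis. By day 7, about half of reporter-labeled cells are endothelial, whereas the figure for NeuroD1-GFP is near 1%. The gap is only about fourfold on day 3, so even an early look at the correct vector would be too encouraging. My own suspicion is that injury holds vector in the endothelium and NeuroD1 alters gene expression there enough to let it through, but the recommendation rests on the labeling itself.

He should give each vector to about three stroke mice per time point, with the dose, route and injection time of the imaging study. A healthy reporter group will show what the stroke adds. On days 3 and 7, he should count usable vessels through the window, then stain matched lesion regions for GFP, CD31, NeuN and NeuroD1 to establish which cells are labeled.

Hold the main cohort until then, and if too few green vessels remain with NeuroD1-GFP, redesign the day-7 measurement so that it does not depend on them.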